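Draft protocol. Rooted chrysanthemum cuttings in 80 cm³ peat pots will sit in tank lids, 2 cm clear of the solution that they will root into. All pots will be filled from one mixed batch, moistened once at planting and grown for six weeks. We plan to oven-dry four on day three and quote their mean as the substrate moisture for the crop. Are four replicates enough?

Comments. Variation between bags of peat would ordinarily be the first concern, but the single mixed batch removes it. The larger difficulty is that one early sample must represent a system whose connections change. When wettable fibres reach from a porous solid to a liquid, they can draw together and feed the solid by capillarity. Units that acquire such a link move to a different state from those that don't.

On day three, many of your plants may have no roots across the gap. Their drying peat would pull the mean down, and you could describe a crop as grown in dry substrate when many pots spent weeks nearly saturated. More replicates on that day would only make the misleading figure more precise.

Three roots stuck together can be enough to wick a pot to over 70% water by volume, whereas unconnected pots can drop under 30%. When or whether a given plant makes a bundle cannot be assumed, so replicate within root classes and dates.

1. Look under the lids without raising them, because roots drawn out of liquid can form new bundles.
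2. Score every pot as unconnected, connected by separate roots, or connected by a continuous wet bundle.
3. Begin with four pots per class, where available, and add more if they disagree widely. Percent water is 100 × grams lost on drying / 80.
4. Repeat the scoring and sampling after establishment, which means planting at least 24 pots for the two harvests.
5. Report the frequency and moisture of each class on each date in place of one crop mean.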